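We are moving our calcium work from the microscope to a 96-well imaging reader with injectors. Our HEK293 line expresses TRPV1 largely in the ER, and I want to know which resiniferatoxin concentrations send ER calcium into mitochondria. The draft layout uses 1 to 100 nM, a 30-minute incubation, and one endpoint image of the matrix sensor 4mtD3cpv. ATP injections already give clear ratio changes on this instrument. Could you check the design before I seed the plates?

Change the sensor to mito-R-GECO1, extend the doses, and read continuously from before injection.

The sensor matters most. SERCA recaptures calcium as it leaks from the ER, so the matrix may barely rise above its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv can report an ATP burst and miss this rise on any instrument. Mito-R-GECO1 has a reported Kd near 0.14 µM and a wide dynamic range.

Your doses may also be too low, since ER-resident TRPV1 can need about 10 µM resiniferatoxin. By 30 minutes, an early rise can have become a fall.

1. Transfect 48 hours ahead, including parallel wells with an ER calcium sensor and a matrix pH probe.
2. Just before reading, switch to calcium-free buffer with 1 mM EGTA at room temperature.
3. Use RFP filters, and read only as many wells together as you can revisit every 5 seconds.
4. Collect a baseline, inject vehicle or resiniferatoxin at doses up to 10 µM, and continue for several minutes.
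5. Inject 1 µM ionomycin last to verify a working sensor and remaining stores.
6. Subtract background and calculate (F − F₀)/F₀ for each cell, with F₀ as its baseline. Report amplitude and the fraction responding against time-matched vehicle.

Reserve wells for 100 µM ATP, for TRPV1 knockdown, and for 10 µM 5′-iodoresiniferatoxin, both before agonist and alone. The antagonist can lower the matrix signal by itself. Inspect the pH wells too, because alkalinization brightens R-GECO1. If matrix traces stay flat, confirm ER release before interpreting them.

The evidence for this sensor preference is narrow, so put both probes on your first plate. Keep 4mtD3cpv for large releases, which may saturate the red sensor.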